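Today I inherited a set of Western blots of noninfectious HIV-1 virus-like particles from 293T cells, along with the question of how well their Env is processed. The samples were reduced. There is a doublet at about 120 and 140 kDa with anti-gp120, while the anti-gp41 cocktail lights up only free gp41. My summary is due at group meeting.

Free gp41 tells me only that some Env was cut. Even a large cocktail can overlook gp160, so I will treat the 140 kDa band as probable precursor. To test that, I need an antibody to the membrane-proximal external region: 2F5 at 2 µg/ml, provided our strain has its epitope, alongside comparably loaded gp160 and Env-free particles. Even weak specific signal in the upper band, with none in the lower, favors precursor. PNGase F and lectin blots can corroborate it. Until then, I cannot claim that cleavage is complete or even predominant.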